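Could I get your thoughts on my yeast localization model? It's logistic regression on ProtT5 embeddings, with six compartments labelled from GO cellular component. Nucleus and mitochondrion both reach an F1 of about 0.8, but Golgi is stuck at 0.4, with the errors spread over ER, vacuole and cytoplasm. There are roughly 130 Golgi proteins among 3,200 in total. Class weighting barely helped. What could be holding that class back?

My best bet is mixed labels. Many yeast Golgi proteins cycle through the ER or endosomes, while coats and tethers are partly cytosolic, and GO also annotates cargo passing through. Class weighting can't fix that.

Check about 30 errors in SGD. If many are also annotated to the predicted compartment, switch to one-versus-rest multilabel training, favour manually curated experimental annotations, and remove transient cargo.

If the labels hold up, score integral and peripheral membrane proteins separately. Mean pooling can dilute transmembrane and tail signals, so try adding terminal embeddings and predicted topology, or compare with DeepLoc 2, which may have trained on your proteins.

Sample size also matters, as a 20% test split holds only 26 Golgi proteins. Use repeated, homology-grouped cross-validation, and add other fungal Golgi proteins if the learning curve is still rising.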